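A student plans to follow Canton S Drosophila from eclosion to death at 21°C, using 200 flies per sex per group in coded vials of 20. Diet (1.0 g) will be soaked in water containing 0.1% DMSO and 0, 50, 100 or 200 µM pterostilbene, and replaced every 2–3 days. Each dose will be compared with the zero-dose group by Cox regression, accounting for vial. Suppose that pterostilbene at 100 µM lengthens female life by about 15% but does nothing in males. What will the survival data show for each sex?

My first thought is to compare the amounts of solvent and drug. DMSO at 0.1% is about 14 mM, or 140 times the concentration of pterostilbene at 100 µM, and the flies eat it for life. Could that distort the baseline? Every group receives the same amount, so any effect of DMSO alone is shared. To create or erase a 15% difference, it would have to interact strongly with the drug or kill flies early enough to mask ageing. That is unlikely at a level several times below where clear toxicity usually appears.

Next I wonder whether the dose runs out between changes. If a fly eats roughly 1–2 µL daily, twenty flies take at most about 120 µL in three days, against the few millilitres that a gram of dry diet absorbs. Depletion is therefore small. Some pterostilbene may oxidise, but replacement every 2–3 days at 21°C should maintain exposure.

Then I compare the effect with the resolution. Assuming a control median of roughly 60–70 days, 15% means 9–10 days, which spans three to five counts. With a lifespan spread of roughly 12–15 days, 200 flies in ten vials should give an uncertainty of around two days on the difference, allowing for moderate vial variation. If mortality doubles about every ten days, this delay roughly halves the hazard at a given age.

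I therefore expect the female curve at 100 µM to lie clearly to the right of its control, with a median about 9–10 days later and a hazard ratio of very roughly 0.5, whose confidence interval should exclude one. The male curves at 0 and 100 µM should overlap within sampling noise, with a hazard ratio near one. A sex-by-treatment term would test that contrast directly. The supposition doesn't fix what happens at 50 or 200 µM.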